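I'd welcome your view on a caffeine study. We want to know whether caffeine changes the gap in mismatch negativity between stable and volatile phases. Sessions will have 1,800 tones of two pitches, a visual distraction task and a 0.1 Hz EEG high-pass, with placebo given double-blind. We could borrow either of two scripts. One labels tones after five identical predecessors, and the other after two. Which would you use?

The choice trades the purity of each observation against the number you keep. Purity is affordable when an effect is large. When you want to know how that effect shifts between conditions, every additional average brings its own noise, and a selective rule can leave the shift unresolvable.

Five repetitions do establish a strong expectation, but they leave you some 50–60 trials per tone type and phase, with slow drift still in them. That is plenty for a mismatch response and borderline for the gap between phases. Caffeine adds yet another subtraction, so you could report that it does nothing when the measurement was simply too coarse.

Take the two-tone script. Check that it applies the same minimum in every phase and session, and that its standards are the third tones of runs. With an 85:15 sequence, you should get nearly twice as many deviants. The support for two comes from one paradigm in young men, and doesn't guarantee power for a caffeine effect, so count your actual cells when setting the sample size. Declare two as primary before unblinding, and run the other script as a sensitivity check.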